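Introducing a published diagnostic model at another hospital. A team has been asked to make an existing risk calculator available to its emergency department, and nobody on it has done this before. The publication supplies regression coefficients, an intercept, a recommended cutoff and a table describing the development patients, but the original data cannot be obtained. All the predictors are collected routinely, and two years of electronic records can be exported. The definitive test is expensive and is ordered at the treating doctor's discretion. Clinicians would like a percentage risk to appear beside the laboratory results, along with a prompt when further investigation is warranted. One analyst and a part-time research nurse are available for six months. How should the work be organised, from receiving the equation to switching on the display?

Validate the model locally and run it silently before showing anyone a percentage. The main trap is that only selected patients get the definitive test, so the untested cannot be counted as negative.

1. In month one, appoint a clinical lead, define eligible patients (within the development age range) and acceptable performance, and start IT, ethics and medical device approvals. Code the equation, checking units and transformations against worked examples.

2. In month two, extract all eligible visits, using only values available at the decision time. Compare patients with the published table, and tested with untested patients.

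3. In month three, have the nurse review a random sample of untested patients for diagnoses within about 30 days, blind to the score. Weight for that sampling, and aim for at least 100 cases overall. Take local prevalence from these diagnoses and the test results. Estimating it from scores alone, as expectation-maximisation does, can mistake other differences between hospitals for a prevalence change.

4. In month four, assess calibration, discrimination, missed cases and extra tests at the cutoff. If risks are systematically off, update the intercept by adding logit(local prevalence) − logit(development prevalence). This may not suffice, so recheck calibration, preferably on held-out patients, and refit the intercept and slope if needed. Agree the threshold with clinicians.

5. In month five, run silently on live data, checking prompt frequency and withholding scores when inputs are missing.

6. In month six, train staff and launch with a named owner, quarterly audits and an off switch.

If follow-up is unreliable, delay launch and collect outcomes prospectively. If discrimination is poor, try another model, because recalibration will not fix it.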